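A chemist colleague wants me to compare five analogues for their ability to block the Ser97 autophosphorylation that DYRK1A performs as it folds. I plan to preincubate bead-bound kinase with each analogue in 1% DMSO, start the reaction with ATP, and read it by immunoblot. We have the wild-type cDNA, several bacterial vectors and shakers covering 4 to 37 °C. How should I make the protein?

The compounds have to arrive before an event that normally finishes during production. I therefore need to interrupt production at just the right place. If I intervene too late, the opportunity has gone, even if I wipe away the result. If I brake the whole process, I may also lose an earlier step on which the event depends.

Phosphatase treatment of mature DYRK1A is the late intervention, and the p-Ser97 essentially doesn't come back. Cold expression is the brake, and wild type made that way is also unresponsive, probably because it misses a prior activation-loop tyrosine phosphorylation. With either, vehicle and analogues would look the same, and I couldn't rank anything.

I can keep the brake if I build in a substitute for the missing step. The substitution known to work is Y319E, or alternatively Y319D. Tyr321 looks just as tempting, but acidic mutants there aggregate.

I'll clone Y319E into a cold-shock vector, induce E. coli with 1 mM IPTG, and harvest after 24 hours at 6 °C. The protein will stay cold through purification and see no phosphatase. My first blot will compare it with cold-expressed wild type after two hours at 37 °C, with and without 100 µM ATP. The analogues go in once the mutant shows a low start and a clear gain.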